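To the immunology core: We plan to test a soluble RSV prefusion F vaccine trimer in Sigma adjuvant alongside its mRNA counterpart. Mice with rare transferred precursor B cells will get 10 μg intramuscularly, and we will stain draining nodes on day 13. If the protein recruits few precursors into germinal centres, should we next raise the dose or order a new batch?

Both options keep two dissimilar products tied to one delivery method. Each product has its own working range, and a fixed choice may fall inside one range and outside the other. Plant biologists meet this with enzymes that soften leaves: a capable one can look almost inert when the buffer used for the whole panel is far from its preferred pH.

Your equivalent of the buffer is the muscle. If it disadvantages the protein, a fresh batch could fail too, and you might abandon a sound antigen.

We would vary the route first. Soluble HIV Env apex trimer in Sigma adjuvant hardly primes rare precursors intramuscularly, yet succeeds at the same dose intraperitoneally. The evidence is narrow, so F needs its own test. Combine 10 μg in 100 μL of PBS with 100 μL of adjuvant, mix for at least 25 minutes, and inject intraperitoneally. Run intramuscular protein alongside as the route control. On day 13, send us spleens and draining nodes respectively, plus serum. If route is the obstacle, specific donor cells and IgG should appear mainly in the intraperitoneal group.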